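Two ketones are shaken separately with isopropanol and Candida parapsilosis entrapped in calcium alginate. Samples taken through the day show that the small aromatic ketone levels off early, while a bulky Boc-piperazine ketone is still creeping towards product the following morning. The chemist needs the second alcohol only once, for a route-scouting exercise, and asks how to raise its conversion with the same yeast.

Measured conversion depends partly on which ion gels the beads. A fast ketone reaches its plateau either way, concealing differences in activity, while a slow one exposes them. Calcium's success on the first substrate therefore cannot justify it for the second.

Zinc can carry slow ketones much further, amines included, possibly by supporting this yeast's zinc-containing reductase, though that is untested. Its cost emerges over repeated cycles, so a single run favors zinc. Accordingly, cure fresh beads in 2% w/v zinc chloride for 12 hours, wash them, and verify the gain against matched calcium beads over 24 hours.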